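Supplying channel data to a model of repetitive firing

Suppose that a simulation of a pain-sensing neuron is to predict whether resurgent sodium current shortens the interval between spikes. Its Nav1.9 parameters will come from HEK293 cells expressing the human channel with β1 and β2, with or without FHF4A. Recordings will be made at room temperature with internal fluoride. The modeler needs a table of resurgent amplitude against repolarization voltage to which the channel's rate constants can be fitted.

The table must distinguish two currents. With an A-type FHF such as FHF4A, Nav1.9 produces a resurgent hump that peaks within a few milliseconds and quickly decays. With or without an FHF, it also develops a slow current lasting at least a second. The customary measurement, the largest current after the tail, can pick up the slow component. A model fitted to those values could assign resurgence the wrong size and voltage dependence, and credit it with effects on firing that belong to another current.

Build the table as follows.

1. Hold at −120 mV, step to +30 mV for 20 ms, and repolarize for 1 s to voltages between +10 and −100 mV. Also record each cell's peak transient current at −30 mV.
2. Remove linear leak, estimated at voltages where the channels are closed.
3. Superimpose normalized records with and without FHF4A. Identify the early hump missing from the controls, which is largest around −85 mV.
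4. For a positive control, include 1 mM F2A or F4A, peptides from the FHF N terminus, in the pipette. The Navβ4 peptide at 200 µM does not induce resurgence in this channel.
5. Search from 4 ms after repolarization until just before the slow current develops. Divide the largest inward current by the transient peak. This interval avoids the tail but may miss the true maximum, and it has not been shown to be better than other timings.
6. Measure the slow current after 990 ms. Do not subtract it from the hump, which precedes it, as this would underestimate resurgence.

The slow component follows the overlap of activation and availability, so it is probably window current from channels recovering and reopening. A distinct persistent gating mode remains possible, and either mechanism should be declared as an assumption of the model. Supply two amplitude tables, and fit simulated currents using the same measurement times.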